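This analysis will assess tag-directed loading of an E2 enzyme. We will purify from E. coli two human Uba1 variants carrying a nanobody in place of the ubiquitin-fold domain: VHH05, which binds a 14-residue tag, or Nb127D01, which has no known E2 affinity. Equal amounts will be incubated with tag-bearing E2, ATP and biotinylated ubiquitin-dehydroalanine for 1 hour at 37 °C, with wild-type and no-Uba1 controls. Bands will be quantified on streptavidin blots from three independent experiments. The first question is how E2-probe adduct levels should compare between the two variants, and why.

Let's start with what lights up. Streptavidin sees biotin, so we will see free probe near 10 kDa, probe attached to Uba1 well above 100 kDa, and any E2 adduct about 9 to 10 kDa above the E2 itself. Uba1 adenylates the probe and takes it onto its catalytic cysteine. From there, the probe can either trap Uba1 as a thioether or pass as a thioester to the E2, where it can again form a stable thioether. Both variants retain the activation machinery, but both have lost the domain that normally recruits E2. Only VHH05 supplies a replacement contact.

Could we get the same band without recruitment? The dehydroalanine could react directly with an E2 cysteine, but it is a weak electrophile until activated, and our no-Uba1 lane measures that route. E. coli supplies no ubiquitin E1 to contaminate the preparations. Its biotinylated carrier protein could appear near 22 kDa, but would not be expected to track tag recognition or shift with E2 size. If tethering did nothing, we would see similarly faint E2 adducts with both variants and a clear band with wild type.

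Could real recruitment be hidden? Uba1 trapping consumes enzyme, and tight tag binding may slow E2 exchange, so the yield might be limited. To erase the difference, though, trapping would have to outrun nearly all transfer to an E2 already held nearby. That is unlikely given that this probe can travel down the normal cascade and a flexible tag gives the E2 room to dock. The Uba1-probe bands also let us check that both variants activate it.

So we expect clearly more E2-probe adduct with the VHH05 variant, with Nb127D01 at or slightly above the no-Uba1 background. Binding the tag raises the local E2 concentration near Uba1's catalytic cysteine and substitutes for the missing domain, although it need not restore the full wild-type yield.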